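Selecting time points makes it practical to search for a doughnut-shaped activity pattern in the brain's navigation cells. Yet choosing the busiest moments favours real recordings, while choosing randomly favours simple simulations, probably because high activity marks reliable rhythms in one and noise in the other.

Likewise, chemists compare light-driven catalysts in DMSO-rich solvent so that iridium complexes dissolve. A rival catalyst, deazaflavin, oxidises that solvent, decomposes faster and looks weaker than it is in water. The mechanisms differ, but in both cases a common setting helps pick the winner.

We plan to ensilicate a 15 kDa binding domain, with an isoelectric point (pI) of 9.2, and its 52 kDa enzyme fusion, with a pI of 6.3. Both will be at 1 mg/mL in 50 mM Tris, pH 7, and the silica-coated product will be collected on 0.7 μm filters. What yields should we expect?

Two unlike proteins share one buffer, so the one further from its preferred conditions will underperform. As DMSO suits iridium, Tris suits the basic domain. Expect good capture of that, but possibly no powder from the fusion, which could be mistaken for impossible to preserve.

Near-neutral proteins probably attract anionic silica poorly, and a basic domain cannot be trusted to compensate. Start the fusion in 50 mM glycine at pH 7.4, which on limited evidence gives nearly complete capture. Trial 1 mL alongside Tris, adding prehydrolysed tetraethyl orthosilicate at 1:50 and monitoring pH. After an hour, centrifuge, wash, and scale up whichever leaves less protein in the liquids.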